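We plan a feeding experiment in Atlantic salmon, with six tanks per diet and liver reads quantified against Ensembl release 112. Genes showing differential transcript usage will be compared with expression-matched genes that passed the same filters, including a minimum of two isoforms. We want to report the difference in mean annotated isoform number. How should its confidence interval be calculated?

One might fear that usage testing automatically favours genes with several isoforms, but the background here meets the same entry requirement.

A less visible assumption is that every value supplied by an automated source is exact. Where recording stops at a threshold, the errors all point downwards, and an interval that measures sampling variation knows nothing of them.

Transcript counts in this release halt at ten, probably through a pipeline limit. If the usage genes reach it more often, the interval will tend to surround too small a difference, and could appear to rule out a large one.

Genes at ten must be treated as having that many or more. Confirm the endpoint in the complete annotation, report the fraction of each set there, and remove those genes from both means, while retaining them in the expression analyses. Then bootstrap the remaining genes within expression strata. Because exclusion is not known to reduce the bias, present the interval explicitly as the difference among genes with two to nine annotated isoforms.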